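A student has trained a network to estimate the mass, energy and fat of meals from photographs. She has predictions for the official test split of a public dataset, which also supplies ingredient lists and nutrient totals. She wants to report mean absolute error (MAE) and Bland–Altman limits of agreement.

**How do the reference values arise?** Someone records ingredient weights, and nutrients are summed from them. One mistyped weight corrupts every nutrient that ingredient supplies.

**Why not score immediately?** Gross mistakes in under 1% of meals can inflate MAE and widen the limits as much as tenfold.

**What should she do?** Before viewing predictions, she should flag impossible totals, implausible ingredient portions and sums that disagree, then inspect those photographs. She should fix independently evidenced mistakes, recompute nutrients, exclude irreparable records, and report scores against both original and corrected labels, counting changes and exclusions.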